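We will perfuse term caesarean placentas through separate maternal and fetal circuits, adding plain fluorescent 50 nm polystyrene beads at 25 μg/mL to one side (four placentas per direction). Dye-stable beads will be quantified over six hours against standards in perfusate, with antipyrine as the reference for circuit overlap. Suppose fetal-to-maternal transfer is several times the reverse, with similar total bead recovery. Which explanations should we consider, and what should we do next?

Let's ride along with a bead. Within minutes it acquires a protein coat. Entering maternally, it meets syncytiotrophoblast microvilli, where it may stick or be engulfed and held for hours. Entering fetally, it meets endothelium in pressurised vessels, and any fluid escaping through gaps sweeps it towards the maternal side. We therefore have pressure-driven flow, unequal uptake and directional vesicular transport as candidates. Similar recovery argues against simple differences in loss, although it doesn't tell us where the beads lodged.

Could the beads injure the barrier? We would need enough damage to open particle-sized routes, preferentially after fetal dosing. Plain, protein-coated polystyrene at 25 μg/mL for six hours is unlikely to do that. The tissue has, however, experienced delivery, ischaemia and cannulation, so small existing gaps are more plausible. A fetal loss of just 2 mL per hour could carry up to roughly 12% of the dose from a 100 mL circuit, and antipyrine crosses too readily to expose it.

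We can treat the asymmetry as real in this preparation, with bead toxicity low on the list and active export unproven. Next we should compare bead transfer with fetal volume loss, add an inert large-molecule marker, and vary the pressure difference. Transfer that follows pressure and the marker indicates bulk flow. If an excess remains, we can localise beads in tissue sections and test cooling or endocytosis inhibitors at matched pressures, following glucose use and hCG release to check tissue health.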